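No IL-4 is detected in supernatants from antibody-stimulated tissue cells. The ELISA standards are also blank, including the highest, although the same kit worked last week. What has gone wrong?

The ELISA itself has failed, so your samples may still contain IL-4. The likely causes, in order, are:

1. A reagent was omitted, swapped or misdiluted, usually detection antibody or streptavidin-HRP. Remake both, and check the capture antibody and coating buffer if you coat plates yourself.
2. HRP was inhibited by azide in a new buffer, or the substrate failed. Use fresh azide-free buffers and TMB.
3. The standard degraded and the samples are also negative. Reconstitute a fresh vial.

Mix a little working-strength HRP conjugate with TMB, which should quickly turn blue. If it doesn't, replace each in turn. If it does, suspect the antibodies, standard or a missed step.

Keep your supernatants frozen until a standards-only strip works, and replace the kit if that fails with freshly prepared reagents.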